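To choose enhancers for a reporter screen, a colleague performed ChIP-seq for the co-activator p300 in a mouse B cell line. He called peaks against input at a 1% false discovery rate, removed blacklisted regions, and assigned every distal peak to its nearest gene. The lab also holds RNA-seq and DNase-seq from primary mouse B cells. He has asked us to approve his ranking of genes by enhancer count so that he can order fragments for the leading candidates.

Statistically significant ChIP-seq peaks can include a quarter or more that lie in closed chromatin, and for a co-activator of open regions these mostly fail independent validation. They are concentrated away from promoters. By selecting distal peaks, he has enriched for the doubtful calls, and some genes may rank highly on enhancers that do not exist.

The order should wait until he rebuilds the ranking. He should take the most enriched 250 bp of each peak and require direct overlap with a DNase-sensitive region in the primary B cells, whose shared lineage makes them a reasonable stand-in. He should then record promoter and distal losses separately and reassign genes using only the survivors.

Some true enhancers will disappear, particularly any unique to the line. Because rejected peaks have had little direct testing, he should assay 10 to 15 random regions each from kept peaks, rejected peaks, and peak-free open chromatin by qPCR in two independent ChIPs. If rejected peaks often reach twofold enrichment over negative controls, he should reconsider the map or the filter.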